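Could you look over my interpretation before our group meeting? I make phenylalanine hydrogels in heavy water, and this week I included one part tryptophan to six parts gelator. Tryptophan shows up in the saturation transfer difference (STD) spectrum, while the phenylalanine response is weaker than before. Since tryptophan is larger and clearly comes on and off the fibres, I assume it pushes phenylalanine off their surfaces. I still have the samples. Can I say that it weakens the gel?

Not yet. Fibres have no fixed number of sites, so even bulky, exchanging tryptophan could join and stiffen them. Gelator STD can fall through slower release or a larger dissolved pool.

Measure dissolved phenylalanine by fully relaxed proton NMR against a coaxial standard, with and without tryptophan at equal total phenylalanine. Then record carbon-13 cross-polarisation magic angle spinning spectra of the wet gels. Broad tryptophan peaks with less dissolved phenylalanine suggest co-assembly and possible stiffening. No tryptophan peaks and more dissolved phenylalanine suggest softening. Confirm either by rheology before making your claim.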